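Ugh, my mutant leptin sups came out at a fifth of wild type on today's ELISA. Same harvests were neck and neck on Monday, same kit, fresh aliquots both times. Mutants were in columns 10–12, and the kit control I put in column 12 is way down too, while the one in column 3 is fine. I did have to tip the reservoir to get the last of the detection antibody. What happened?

Your last columns almost certainly got too little detection antibody. When a reservoir runs low, a multichannel draws air and underfills the wells. The column 12 control dropped along with the mutants, which a real change in your leptin could not cause, so Monday's result is the one to believe for now.

Have a quick look at the raw ODs. Patchy replicates or some rows hit harder than others would fit tips drawing air. A smooth decline across the plate would suggest a timing lag or wells drying after the wash, though both are less likely given the reservoir. Either way, don't rescale the mutants to the low control, because each well will have been shorted by a different amount.

Rerun fresh aliquots with wild type and mutants interleaved, and kit controls on both sides again. At 100 µL per well, make about 12 mL of detection antibody for a full plate, and check that the tips fill evenly on every draw. If the kit is running short, just run a few strips with a curve, controls and these samples.

If both controls pass and the mutants match wild type, log today's plate as a technical failure and carry on. Should the right side still read low with plenty of reagent, check the washer and your addition timing.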